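A complementation test asks whether returning a gene repairs a mutant's defect. For Pseudomonas growing in bean leaves, rescue by a plasmid can take two weeks to show fully, although the defect is visible much sooner. Altered expression from the plasmid may be responsible. An early harvest suggests that the gene does nothing.

A clearing assay asks whether an enzyme can burst bacteria in a cloudy suspension. Weakened variants may do little for an hour and then clear it rapidly, so a run sized for the normal enzyme labels them inactive. In both tests, observation stops before a capable sample has had time to respond.

**Worked case**

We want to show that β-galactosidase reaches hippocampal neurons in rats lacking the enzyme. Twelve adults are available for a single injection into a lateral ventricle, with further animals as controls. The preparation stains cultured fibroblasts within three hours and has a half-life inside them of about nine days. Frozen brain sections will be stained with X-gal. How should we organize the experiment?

Each brain can be examined only once, and the sole guide to arrival time comes from cells bathed directly in enzyme. A deadline drawn from such an easy case tends to turn slow successes into negatives. The fibroblasts resemble the fast clearing enzyme, while neurons may behave like the lagging variant or the slowly rescued mutant. Next-day collection could therefore condemn a working route.

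In mice, staining remains mainly perivascular through 24 hours and appears in hippocampal neurons at 48. A delay in rats is only a suspicion, so make this a pilot, with four animals each at 48, 72 and 96 hours. Waiting probably costs little: if the fibroblast half-life holds, about three quarters of internalized activity survives four days. Compare neuronal layers with wild-type and untreated deficient sections, recording vessels separately. Choose a time with clear neuronal staining, and extend the series if only vessels are blue.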